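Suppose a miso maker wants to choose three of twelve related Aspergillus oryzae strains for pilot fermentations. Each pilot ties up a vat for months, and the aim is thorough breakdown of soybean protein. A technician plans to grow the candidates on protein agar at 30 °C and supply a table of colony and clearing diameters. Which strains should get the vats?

**Question 1. Why could choosing the widest rings on day 3 waste a vat?**

At 30 °C, A. oryzae grows over the zone its proteases clear. A useful producer can therefore show a thin ring or none, and lose its place to a poorer candidate. Immediate comparison is appropriate when every strain already clears well beyond its colony and that day's clearing is what you want to know.

**Question 2. How should the technician obtain the table?**

Prepare Czapek-Dox agar with 1% skim milk in place of sodium nitrate. Spot 1,000 conidia of each strain on replicate plates, with a known producer and uninoculated controls alongside. Incubate for 3 days at 30 °C, trace the colony margins, and keep every plate at 4 °C for 7 days. Then measure colony and clearing diameters directly.

Nitrate-free milk matters because weak activity can go unseen on casein or on milk containing nitrate. If 1% casein plates are also used, flood them with 0.4 M trichloroacetic acid just before reading, which ends their assay.

The cold week is a workable route to readable halos, although whether it outperforms an earlier reading or a different hold is unsettled. The likely, untested explanation is that growth stops while enzyme already in the agar keeps working.

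**Question 3. How should the table become a choice of three strains?**

First check that the known producer cleared and that the colonies stopped at their traced margins. If either check fails, base the choice on culture supernatant assays. Otherwise, sort the strains into broad groups, keeping colony size in view. The plates can distinguish severalfold differences in activity, but a slightly larger halo is no secure basis for preferring a strain. Assay supernatants from the leading group and from any otherwise attractive strain that scored negative. Give the vats to the three with the best confirmed activity.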